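A little of the inducer IPTG can draw useful amounts of protein from a high-copy T7 plasmid in E. coli that lacks T7 polymerase. The host's own polymerase is possibly responsible. Disabling the intended route to expression need not silence a gene, and assuming that it does can prompt needless work.

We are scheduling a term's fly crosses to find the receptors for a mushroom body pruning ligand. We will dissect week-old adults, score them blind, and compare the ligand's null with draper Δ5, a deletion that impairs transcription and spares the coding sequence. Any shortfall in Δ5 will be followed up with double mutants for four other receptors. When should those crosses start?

The schedule depends on another gene presumed silent.

| Bacteria | Flies |
|---|---|
| T7 polymerase is missing | Transcription is impaired |
| The gene is intact | The coding sequence is intact |
| Protein still appears | Some Draper remains |
| Subcloning may be wasted | Four crosses may be wasted |

The size of the effect has to be learned from the flies. Most Δ5 mushroom bodies prune normally, whereas a coding null gives a fully penetrant defect, like loss of the ligand. The shortfall would therefore falsely suggest redundancy.

Give the first weeks to obtaining a coding null and verifying protein loss in pupal brains. Next, score it with Δ5, the ligand null and wild type, comparing both penetrance and severity. Start the four crosses only if a gap survives, and use the verified null in them.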